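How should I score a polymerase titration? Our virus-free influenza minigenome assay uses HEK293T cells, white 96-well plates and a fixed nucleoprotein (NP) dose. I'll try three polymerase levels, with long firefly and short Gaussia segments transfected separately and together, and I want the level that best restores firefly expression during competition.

Every signal you might divide by depends on the thing you're titrating. References that respond out of proportion put trends of their own into the result. In RNA sequencing, likewise, scaling by total reads creates false trends in genes that don't follow that total.

Here, falling firefly-alone readings could lift the normalised firefly/Gaussia ratio, making your worst dose look best.

Polymerase added without NP can lower raw output, particularly from the long segment, even as that ratio rises. NP shortage is the probable, unproven reason. Add a second series with NP scaled in proportion, since rescue has been seen only that way, and equalise total DNA. Rank the conditions by raw firefly in mixed wells relative to baseline, and report the ratio separately as a measure of balance.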